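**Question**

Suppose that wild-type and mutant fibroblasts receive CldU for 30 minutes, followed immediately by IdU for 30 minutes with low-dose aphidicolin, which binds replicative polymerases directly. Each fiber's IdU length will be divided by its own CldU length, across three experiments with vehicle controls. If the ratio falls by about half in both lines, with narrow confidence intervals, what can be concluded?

**Model answer**

The lines might differ in basal fork speed, but each fiber supplies its own baseline.

The design reads a response as soon as treatment begins, which can hide an effect that takes time to develop. That requires a slow step between exposure and action. With illudin S, the step is probably activation and adduct formation, so a deficient mutant can look normal unless about three hours separate washout from IdU.

Aphidicolin has no such step. It needs no conversion, makes no adducts and inhibits polymerases within minutes while present. The IdU pulse therefore samples forks under the intended stress.

The result can be taken as it stands: at this dose, the mutation makes no substantial difference to acute fork slowing. Keep the pulses consecutive, measure joined tracks and report per-fiber ratios against vehicle.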